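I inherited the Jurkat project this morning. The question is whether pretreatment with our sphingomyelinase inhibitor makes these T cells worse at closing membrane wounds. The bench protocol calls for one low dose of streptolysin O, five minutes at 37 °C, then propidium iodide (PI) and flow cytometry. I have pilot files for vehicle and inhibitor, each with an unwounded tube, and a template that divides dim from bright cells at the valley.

What would a half-working repair system look like? Cells would leak slightly, forming a shoulder or shifted dim peak that this template calls repaired. I'll gate at the 99th percentile of live unwounded cells instead, checking both baselines and keeping that boundary across doses. Gentle wounding and long recovery could conceal sluggish repair, so I'll try 50–300 ng/ml with one to two minutes in warm calcium medium, then chill before adding PI. Other groups' findings are mixed, so I need to check histogram overlays and microscopy before trusting the answer.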